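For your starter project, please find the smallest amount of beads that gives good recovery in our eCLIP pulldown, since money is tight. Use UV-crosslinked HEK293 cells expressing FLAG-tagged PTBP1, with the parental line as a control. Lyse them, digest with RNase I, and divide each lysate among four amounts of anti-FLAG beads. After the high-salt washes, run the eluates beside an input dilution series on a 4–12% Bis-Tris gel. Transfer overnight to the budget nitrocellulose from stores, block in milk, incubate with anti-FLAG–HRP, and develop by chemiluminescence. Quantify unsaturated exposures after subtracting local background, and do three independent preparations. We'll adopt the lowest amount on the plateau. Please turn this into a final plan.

What I need from this blot is the point at which adding beads stops recovering more PTBP1, so the main danger is a false plateau. Saturated signal could create one, but I am using unsaturated exposures, and the input dilution series will show whether the response is proportional. Splitting each lysate across all four amounts also keeps expression, crosslinking and digestion matched within each comparison.

PTBP1 runs close to the antibody heavy chain, and more beads could shed more antibody. That would worry me with an anti-mouse secondary, but directly conjugated anti-FLAG–HRP should largely avoid it, and the parental eluates would reveal any remaining band that grows with bead amount. Crosslinked RNA could shift some protein upwards, although after RNase I most should sit near the expected size, with the same shifted fraction across lanes.

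I did wonder about the budget nitrocellulose, because membrane choice can matter when RNA is extracted from it for eCLIP libraries. Here I am only detecting protein, and somewhat poorer binding should affect eluates and input standards alike. A protein of roughly 57 kDa is unlikely to be badly lost during an ordinary overnight transfer, and milk is a suitable block for this detection. Neither justifies buying anything dearer.

The signal will mostly come from uncrosslinked PTBP1, but both forms carry the same tag and compete for the same beads, so I am fairly confident that it is a good guide to the capacity needed. If my four amounts miss the plateau, the curve itself will tell me.

I'll run the experiment as written, with three independent preparations, express recovery against the input series on each blot, and adopt the lowest bead amount that sits on the plateau across all three.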